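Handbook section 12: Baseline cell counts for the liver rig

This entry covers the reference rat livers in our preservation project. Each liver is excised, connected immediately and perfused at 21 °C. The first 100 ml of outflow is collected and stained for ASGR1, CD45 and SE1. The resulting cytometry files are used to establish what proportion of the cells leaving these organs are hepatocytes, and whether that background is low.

These livers are connected immediately, with no cold storage. Early outflow misleads after prolonged cold ischemia, when badly damaged organs give up intact hepatocytes only later in perfusion. That cause is absent here.

1. Use the outflow already collected, because fresh livers shed few hepatocytes either early or late.
2. Count whole nucleated ASGR1-positive cells lacking CD45 and SE1, which excludes leukocytes and endothelium.
3. Express them as a percentage of all nucleated cells, so that runs are comparable.
4. Accept a low value as the baseline, since well under 1% is expected.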